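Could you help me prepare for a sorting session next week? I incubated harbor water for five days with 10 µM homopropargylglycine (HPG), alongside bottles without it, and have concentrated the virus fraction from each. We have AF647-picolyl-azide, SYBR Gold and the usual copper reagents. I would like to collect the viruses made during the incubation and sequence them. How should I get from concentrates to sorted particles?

Set aside six hours for an oxygen-free click reaction with very little dye. Virions barely register on a sorter, so the customary half hour can leave them buried in noise. The longer reaction can brighten them while lowering background.

Wash both concentrates three times with 0.02 µm-filtered PBS on 100 kDa filters. Bubble every buffer and reagent with argon to preserve catalytic Cu(I). Make fresh 250 µL reactions containing 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and just 0.1 µM AF647-picolyl-azide. Leave them capped with little headspace, in the dark at room temperature, for the full six hours.

Wash again, add SYBR Gold, keep at 4 °C and sort within 12 hours. Gate AF647 against side scatter, above the identically clicked no-HPG control. Aim for about 100,000 particles, lyse them by liquid nitrogen freezing and alkali, and use multiple displacement amplification.

Six hours is a starting point whose optimum is untested. Click portions of both concentrates for 30 minutes too, and switch only if that clearly resolves your positives.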